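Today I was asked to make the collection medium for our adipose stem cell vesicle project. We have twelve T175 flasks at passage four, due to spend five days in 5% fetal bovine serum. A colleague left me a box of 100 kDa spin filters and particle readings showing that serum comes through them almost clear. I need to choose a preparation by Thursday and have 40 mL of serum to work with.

Approving the filtrate on particle readings would overlook the loss of most of its protein, growth factors included. My cells could stall yet stain as viable, even with twice the serum.

Precipitation should clear comparably while keeping about half the protein. I will mix my 40 mL with 10 mL of sterile 50% w/v polyethylene glycol 6000, leave it overnight at 4°C, and centrifuge for 30 minutes at 1,500 × g. The supernatant, sterile-filtered, goes in at 5%. Since this is not widely validated, I will first check five-day growth against the equivalent 4% untreated serum.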